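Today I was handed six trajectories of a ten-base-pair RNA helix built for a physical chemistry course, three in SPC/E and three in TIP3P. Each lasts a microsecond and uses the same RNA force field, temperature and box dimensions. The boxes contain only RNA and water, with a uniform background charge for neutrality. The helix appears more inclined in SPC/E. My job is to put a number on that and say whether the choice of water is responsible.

Inclination responds to bound cations as well as to water. Ordinarily that would worry me, since choosing SPC/E usually also loads a K⁺ model that binds RNA more, and I would need to exchange ion parameters and count contacts before crediting water. But these boxes have no ions. There is nothing to exchange or count, and water is the only thing that changed.

So I will do the ordinary comparison. I will drop equilibration, check that the helix stays paired, and average inclination over the central six pairs, since the ends fray. Each trajectory gives me one mean. I will subtract the TIP3P average from the SPC/E average and take the standard error as √(s₁²/3 + s₂²/3), using the standard deviations between runs.

If the gap clearly exceeds that uncertainty, I will attribute it to the water model. My note will say that this applies to an artificial, ion-free system. It will not predict the gap in salt solution or establish which water is more realistic.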